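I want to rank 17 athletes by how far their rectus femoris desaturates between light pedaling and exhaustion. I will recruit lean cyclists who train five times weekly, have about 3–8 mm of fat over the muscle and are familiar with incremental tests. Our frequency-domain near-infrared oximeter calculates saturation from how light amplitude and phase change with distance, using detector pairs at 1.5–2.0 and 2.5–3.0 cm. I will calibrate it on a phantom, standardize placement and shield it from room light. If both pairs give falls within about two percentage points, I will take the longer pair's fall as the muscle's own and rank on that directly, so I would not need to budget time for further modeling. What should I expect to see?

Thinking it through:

Light samples tissue to a typical depth of roughly a third to a half of the detector distance, so our short pair reaches about 6–9 mm and our long pair about 9–14 mm. Adding a millimeter or so of skin puts the muscle 4–9 mm down. Even in these lean cyclists, the covering ranges from a minor part of the sampled depth to most of it.

Skin blood flow rises with exercise, but a thin surface layer affects both detectors in a pair similarly and largely cancels from the slope. Changes in scattering are also a modest concern, since phase lets us estimate them. Several millimeters of fat do not cancel, however, and the calculation assumes uniform tissue, which phantom calibration cannot remedy.

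Muscle holds several times more heme than fat, which helps, but fat carries light sideways with little absorption and barely desaturates. If, for illustration, muscle supplies 85 percent of the reading under 3 mm and 45 percent under 8 mm, identical 25-point falls would appear as 21 and 11 points. That ten-point gap could match or exceed the real differences between athletes. With 17 people spread over perhaps 20 points, neighbors are only about a point apart, so even half that bias would reorder many.

Would agreement between the pairs rule this out? Their sampling volumes overlap heavily, and both slopes are shaped by the same fat. Muscle shares of 38 and 45 percent would give falls of about 9.5 and 11.3 points, passing our test while both miss more than half the change. The more both signals shrink, the easier a two-point criterion becomes to meet.

We should expect smaller apparent falls in athletes with thicker fat, quite possibly with close agreement between pairs. I am fairly confident that direct ranking risks substantially reflecting fat thickness. We should measure that thickness by ultrasound at the probe site and budget for a two-layer model using it before ranking anyone.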